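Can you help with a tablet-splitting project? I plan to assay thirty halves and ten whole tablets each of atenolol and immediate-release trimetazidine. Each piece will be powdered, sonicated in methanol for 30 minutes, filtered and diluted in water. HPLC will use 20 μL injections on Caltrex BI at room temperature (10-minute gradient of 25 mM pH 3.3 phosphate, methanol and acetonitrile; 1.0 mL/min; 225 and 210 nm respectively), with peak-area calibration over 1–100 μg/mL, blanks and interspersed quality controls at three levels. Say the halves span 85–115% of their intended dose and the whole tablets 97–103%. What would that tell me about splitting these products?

We have a spread of ±15% for halves and ±3% for whole tablets, so let's ask whether anything besides splitting could open that gap.

Could small drifts in the HPLC conditions do it? Peak area varies roughly inversely with flow, so an error of 0.01 mL/min gives us about 1%. Both drugs stay positively charged around pH 3.3, and a shift of 0.2 would mainly move retention times. A wavelength error of 1 nm applies to standards and samples alike. We would need area errors above 10% that struck the halves while sparing the whole tablets and interspersed controls, which is implausible. The whole tablets already show that manufacturing, extraction and measurement together contribute only a few percent. Halves should extract just as readily, and we simply dilute both into the calibrated range.

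We also have three times as many halves, and larger samples give wider ranges. For roughly normal data, thirty values span about four standard deviations and ten span about three. That gives us rough standard deviations of 7% for halves and 2% for whole tablets, so sample size explains little of the difference. Subtracting the variances still leaves about 7% associated with splitting.

We can therefore read the result at face value: splitting these products by this method makes individual doses substantially less uniform, with some halves about 15% above or below target. For a 50 mg tablet, that means roughly 21 to 29 mg instead of 25 mg. If we weigh each half before powdering, content that tracks mass will point to uneven breaking, the likeliest cause, while paired halves weighing less than their parent will reveal crumbling. We should report each product separately, bearing in mind that the range alone establishes neither a pharmacopoeial failure nor clinical harm.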